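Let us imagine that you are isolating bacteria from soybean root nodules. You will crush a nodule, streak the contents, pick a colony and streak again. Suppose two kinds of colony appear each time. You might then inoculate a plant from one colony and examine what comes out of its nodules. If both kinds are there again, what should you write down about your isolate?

You will be tempted to write that one strain has two forms. But you would be assuming that one cell founded each colony and one strain occupied each nodule. Two different bacteria can pass both steps together, even when one cannot make nodules alone. So suspect a mixture.

Take one colony and restreak a little as your control. Put half of what remains in plain buffer and half in buffered sodium deoxycholate, trying several dilute strengths to find one both types survive. Kill one, and you will only think you have separated them. Vortex at top speed for five minutes. This treatment has rescued failed purifications, though without a direct comparison we cannot say the detergent is essential.

Now plate dilutions, wait at least a week, replate several colonies of each kind and compare BOX-PCR fingerprints. If both kinds keep returning, purity is still undecided. If they are stable and match, think of variants. If they are stable and reproducibly different, identify two organisms and redo your measurements on each.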